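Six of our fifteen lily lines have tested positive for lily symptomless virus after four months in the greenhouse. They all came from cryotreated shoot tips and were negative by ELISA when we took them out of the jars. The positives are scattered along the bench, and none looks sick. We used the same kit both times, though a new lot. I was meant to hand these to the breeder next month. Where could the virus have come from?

Most likely it was there all along. Cryotherapy can leave too little virus for ELISA to detect in plantlets, and levels then rise in the greenhouse. Scattered positives fit that, and a lack of symptoms is normal.

The next possibility is aphid transmission, especially if the house is unscreened or holds other lilies. Less likely, the new kit lot is more sensitive or gives higher background.

Isolate the six and test fresh leaves from all fifteen by RT-PCR, with known healthy and infected controls. Include any cultures or frozen samples you kept from the same regenerants. A positive there means the virus survived treatment. Negative cultures with positive greenhouse plants point towards aphids, though they don't prove it, so inspect for cast skins, test neighbouring lilies and screen the bench. If the six are PCR-negative, suspect the kit and compare lots on the same extracts.

Tell the breeder now that six lines will probably be delayed. Offer the other nine provisionally if they pass PCR, to be kept apart and retested on new growth after bulb dormancy.

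Replace infected lines from sister regenerants that pass the same testing. Failing that, give in vitro bulblets about four weeks at 35°C, then culture 0.3 to 0.5 mm meristems or repeat cryotherapy, allowing about a year with retesting.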